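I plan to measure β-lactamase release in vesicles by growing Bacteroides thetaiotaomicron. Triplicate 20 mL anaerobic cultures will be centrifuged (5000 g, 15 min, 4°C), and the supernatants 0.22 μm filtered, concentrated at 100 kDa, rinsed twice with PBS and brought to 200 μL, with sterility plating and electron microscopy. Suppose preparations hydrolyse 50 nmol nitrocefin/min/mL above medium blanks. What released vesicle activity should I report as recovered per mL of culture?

A 100 kDa membrane retains vesicles while letting small soluble proteins through. Free β-lactamase, at roughly 30 kDa, should therefore largely be lost during concentration and the two rinses, so it is unlikely to contribute much to your signal. Centrifugation and 0.22 μm filtration remove cells, and your plating and microscopy will check that you have sterile vesicle preparations.

Each preparation contains 50 nmol/min/mL × 0.2 mL, or 10 nmol/min, obtained from 20 mL of culture. Report **0.5 nmol nitrocefin hydrolysed/min per mL of culture** as recovered vesicle-associated activity, with the variation across your three cultures. Calling it recovered activity already allows for vesicles lost on the filters.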